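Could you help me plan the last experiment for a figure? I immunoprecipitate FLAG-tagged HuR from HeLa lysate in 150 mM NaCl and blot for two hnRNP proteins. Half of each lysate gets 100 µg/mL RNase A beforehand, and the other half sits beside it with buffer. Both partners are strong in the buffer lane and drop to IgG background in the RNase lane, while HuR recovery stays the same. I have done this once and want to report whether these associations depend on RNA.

Blots like yours arise when proteins occupy the same transcript with exposed RNA between them. The antibody collects them together until the nuclease cuts that link, after which the partners wash away.

This assay can mislead when a partner stays bound. A tightly packed messenger ribonucleoprotein particle may shield its RNA at 150 mM NaCl, so a surviving band calls for further digests at 450 and 600 mM, each with an undigested control. Both of your partners already leave at 150 mM. The enzyme evidently reached the RNA that matters, and you can keep your present buffer.

1. Repeat the paired experiment until you have about four independent lysates, incubating and washing both halves identically.
2. Blot the inputs after incubation to confirm that the partners remain intact and soluble.
3. Measure unsaturated bands and divide each partner signal by its HuR signal.
4. Divide the RNase ratio by the buffer ratio, and plot every replicate.

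If the loss repeats, report both associations as RNA-dependent.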